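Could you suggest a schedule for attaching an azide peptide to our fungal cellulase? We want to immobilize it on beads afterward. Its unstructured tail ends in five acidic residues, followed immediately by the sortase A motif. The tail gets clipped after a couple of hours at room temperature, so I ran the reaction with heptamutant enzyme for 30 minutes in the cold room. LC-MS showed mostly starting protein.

Rebuild the junction before adjusting the schedule. Cold slows the enzyme, but those acidic residues may also be suppressing ligation despite the tail's lack of structure. Extending the incubation would just allow more clipping.

Place a glycine-serine spacer ten residues long in front of the motif, and make sure a glycine still follows the motif. At room temperature with a generous peptide excess, ligation could then be over in about half an hour. A single glycine also helps, but it calls for hours that your cellulase cannot spare.

Next, rehearse the reaction at room temperature with the azide peptide concentration you will really use. Experience with this fix is limited, and less peptide may mean less product. Collect a time point every half hour up to four hours, watching for clipping. Add the deconvoluted areas of ligated, unligated and hydrolyzed cellulase, each with its solvent adducts, and express the ligated area as a fraction of that sum.

Stop the full batch where the pilot first flattens, then assay it against native cellulase before loading the beads.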